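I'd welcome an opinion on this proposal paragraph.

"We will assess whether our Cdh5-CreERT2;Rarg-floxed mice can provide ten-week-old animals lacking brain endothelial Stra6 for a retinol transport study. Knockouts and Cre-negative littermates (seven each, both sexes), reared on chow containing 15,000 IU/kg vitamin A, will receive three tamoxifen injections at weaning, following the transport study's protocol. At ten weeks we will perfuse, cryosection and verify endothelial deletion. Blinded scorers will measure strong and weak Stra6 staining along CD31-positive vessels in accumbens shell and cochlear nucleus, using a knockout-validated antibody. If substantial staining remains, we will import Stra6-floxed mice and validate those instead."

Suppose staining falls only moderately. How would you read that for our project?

Several steps separate deleting Rarg from losing Stra6 protein, so we should ask where the remaining stain could come from. Tamoxifen might miss some endothelial cells, but we are verifying deletion, and the injections match those the transport study would use. Protein made before weaning might linger, but roughly seven weeks allows considerable turnover. Anything that lasted that long would also be present in our experimental animals.

The cells could also still be making Stra6. Its gene responds to retinoic acid, and other retinoic acid receptors may sustain transcription without Rarg, particularly on chow this rich in vitamin A. That would matter if we were asking whether Rarg regulates Stra6, since compensation could hide its contribution. Our question, however, is whether these mice lack the protein under our rearing conditions. Restricting vitamin A might lower the staining, but it could also disturb the retinol handling we want to study.

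Could the signal be something other than endothelial Stra6? Knockout validation makes nonspecific binding unlikely, and perfusion removes most blood-derived background. Closely apposed perivascular cells could contribute, but scoring along CD31-positive vessels limits that, and they would have to explain nearly all the residue to rescue this model. Scoring weak as well as strong staining also keeps us from counting dimmed vessels as negative. Staining does not prove that the protein is functional, but we could hardly assume that it is inactive when interpreting retinol transport.

I would read a moderate fall, with deletion confirmed, as suggesting that Rarg contributes to Stra6 expression while leaving too much protein for our purpose. Using these mice would risk mistaking transport through residual Stra6 for transport independent of it. I am fairly confident that we should go ahead as written, which in this case means importing the Stra6-floxed mice and validating them.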